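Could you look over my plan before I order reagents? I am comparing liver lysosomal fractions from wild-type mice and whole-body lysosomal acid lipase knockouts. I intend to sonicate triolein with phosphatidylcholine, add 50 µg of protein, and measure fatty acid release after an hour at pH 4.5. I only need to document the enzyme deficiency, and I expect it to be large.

Order phosphatidylinositol too. Your enzyme needs negatively charged phospholipid for full activity, while other liver acid lipases do not, so phosphatidylcholine alone can leave knockouts looking as active as controls. Emulsify 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally adding 17 µM bis(monoacylglycero)phosphate. Assay each fraction with vehicle and with the inhibitor Lalistat 2 at 20 µM, and attribute the difference to your enzyme. Evidence on the extent of masking is limited, so try both emulsions on the same fractions first. Afterwards, save your original recipe for studying the other lipases.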